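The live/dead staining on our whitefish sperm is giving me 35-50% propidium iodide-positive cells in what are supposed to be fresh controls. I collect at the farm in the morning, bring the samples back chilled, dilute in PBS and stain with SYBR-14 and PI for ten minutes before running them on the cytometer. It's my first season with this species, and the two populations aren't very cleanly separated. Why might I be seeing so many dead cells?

My best bet is that the cells are being damaged during collection or handling, although poor separation means that staining or gating could be inflating the figure. Good fresh milt should usually be under about 10 to 15% PI-positive. The quickest check is to activate some in hatchery water, both at the farm and on arrival. If 80 to 90% swim in the lab, the problem lies in your dilution, staining or cytometry. A fall between checks points to transport, and poor motility at the farm points to collection or the males.

Urine or water contamination is common and can activate and damage sperm. Dry the vent, clear the urine, discard the first drop and keep males separate. If urine still gets in, try collecting straight into the immobilising solution below to limit exposure, and compare with dry collection from the same males to see whether it helps in whitefish. Carry milt only a few millimetres deep with plenty of air, at 2 to 4 °C and never directly against freezer packs. Late-season males can also give poor milt.

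PBS is the next suspect, because it has too little potassium to reliably keep salmonid sperm inactive. Compare it with a salmonid immobilising solution containing about 30 to 40 mM KCl, at around 300 mOsm/kg. Keep everything cool, since the 36 °C incubation in mammalian protocols is too warm.

For staining, start with about 100 nM SYBR-14 and 12 µM PI at one to two million cells per mL. Give SYBR-14 ten minutes in the dark, add PI for the last five and read promptly. SYBR-14 spills into the red channel and can make live cells look PI-positive, so set compensation with single-stained controls, gate out debris and doublets, and reduce the dye if the populations still overlap.

Next time, split milt from three males between the two buffers, and include a freeze-thaw killed sample and a 50:50 mix of fresh and killed cells to place your gates. If the plots remain unclear, count 200 cells under a fluorescence microscope. Mostly green cells there would put the fault with the cytometer settings.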